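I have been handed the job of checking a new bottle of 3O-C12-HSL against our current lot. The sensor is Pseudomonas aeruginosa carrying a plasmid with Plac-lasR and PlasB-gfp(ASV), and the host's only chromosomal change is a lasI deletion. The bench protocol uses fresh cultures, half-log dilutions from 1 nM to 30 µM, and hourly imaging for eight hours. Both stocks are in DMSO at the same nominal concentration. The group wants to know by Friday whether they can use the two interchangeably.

My first question is whether these cells have a receptor. Trouble arises when lasR has been deleted and the plasmid is its only source, because Plac-lasR can yield no detectable activity in *P. aeruginosa*. A perfectly good bottle would then look dead. The evidence for that is narrow and other labs' experience is mixed, so anyone using such a host should check it with and without signal.

Our strain lacks only lasI. Chromosomal lasR is there whether or not the cassette contributes, so I have no reason to rebuild anything or run a complementation test. I will follow the protocol as written.

1. I will grow one uninduced exponential culture and split it between the lots. Fresh cells are already specified, which is good, since GFP(ASV) can take around six hours to halve in this species.
2. I will prepare both dilution series with equal DMSO throughout and include a DMSO-only control. The range already allows for 1 µM falling short of saturation.
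3. I will image for the full eight hours with fixed settings, then pick one endpoint for both lots from the low-dose and high-dose traces.
4. At each dose I will record background-subtracted intensity, fraction ON and growth, since growth dilutes GFP.
5. I will confirm that both curves plateau and repeat on two independent cultures, adding doses near the observed midpoint.
6. I will fit intensity as F = baseline + amplitude × c^n/(EC50^n + c^n), where c is concentration and n is steepness, and calculate EC50(new)/EC50(current) for each culture.

The current lot doubles as my check that the sensor works in our hands. If the plateaus agree and the ratio is within our usual repeatability of one, I will approve the bottle. If only the new lot performs poorly, I will take that at face value and investigate the stock.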